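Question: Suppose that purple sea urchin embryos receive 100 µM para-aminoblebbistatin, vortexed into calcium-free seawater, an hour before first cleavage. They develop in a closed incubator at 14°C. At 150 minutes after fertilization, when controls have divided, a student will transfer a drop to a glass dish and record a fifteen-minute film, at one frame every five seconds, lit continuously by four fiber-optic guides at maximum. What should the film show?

Model answer: One might fear underdosing, since embryos furrow substantially at 50 µM, but a well-mixed 100 µM given this early is enough to establish the block.

What changes when recording begins is the environment of the inhibitor, which passes from darkness into strong, sustained light. Wherever a process is restrained by a molecule that the measurement can disturb, the record may show recovery from inhibition. That recovery can be fast if the machinery is already assembled.

These embryos already have an equatorial band of myosin, actin, septin and anillin clusters, which probably leaves them poised to contract. The film should therefore open on undivided, perhaps slightly flattened cells, and is likely to go on to show furrowing, with some embryos possibly dividing completely. The fraction cannot be predicted. The student could wrongly decide that the drug is weak, or that cleavage needs little myosin II activity.

The photostable label is no protection here: 5–7 minutes of intense white fiber-optic light can release the block without any washout. Light probably inactivates the drug, although lamp heat may play a part. To document the arrest itself, the student should leave the culture dark, take a fresh 200–300 µL for each time point, photograph it quickly in dim, low-magnification brightfield, and discard it. If the bright film is still made, it should be treated as a record of release, and compared with treated siblings kept dark at the same temperature.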